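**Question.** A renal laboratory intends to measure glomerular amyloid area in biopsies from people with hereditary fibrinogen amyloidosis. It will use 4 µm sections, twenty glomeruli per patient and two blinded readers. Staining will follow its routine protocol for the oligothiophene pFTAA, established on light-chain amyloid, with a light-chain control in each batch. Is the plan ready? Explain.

**Model answer.** The stain was established on one member of a family and will be used to measure another. Recognition depends on fine structure, which relatives need not share. In sugar analysis, an enzyme that removes terminal galactose from ordinary chains fails when it is attached to another galactose, so those chains are wrongly scored as lacking it.

The light-chain control similarly vouches only for its own kind. If fibrinogen fibrils bind the dye poorly, heavily affected kidneys will appear mildly affected. This is a possibility to test, not an established failure.

Oligothiophenes cannot be presumed universal. Even within prion protein amyloid, pFTAA labels A117V plaques but can miss F198S cerebellar cores, lighting adjacent material, probably amyloid-β, instead. The laboratory should therefore first stain serial sections with pFTAA, thioflavin S and a fibrinogen Aα-chain antibody. It should identify deposits from the latter two, and proceed only if pFTAA covers those same deposits, rather than just giving a similar total area.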